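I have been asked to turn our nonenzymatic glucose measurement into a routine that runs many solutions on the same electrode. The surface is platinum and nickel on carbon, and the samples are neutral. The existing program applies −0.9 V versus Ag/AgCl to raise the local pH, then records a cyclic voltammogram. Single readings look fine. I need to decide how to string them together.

My instinct is to clean platinum oxidatively, but nickel does the sensing here, and even 0 to +0.2 V makes reuse worse. Gluconate probably stays bound while nickel is oxidized. I'll therefore end each scan with 60 s at −0.2 V, then swap solutions. I can't count on the next −0.9 V pulse, since the signal fades with that alone. The gentle step must come first. Its exact setting has thin support, so I'll compare nearby potentials and no hold on separate electrodes, watching raw currents from my top standard.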